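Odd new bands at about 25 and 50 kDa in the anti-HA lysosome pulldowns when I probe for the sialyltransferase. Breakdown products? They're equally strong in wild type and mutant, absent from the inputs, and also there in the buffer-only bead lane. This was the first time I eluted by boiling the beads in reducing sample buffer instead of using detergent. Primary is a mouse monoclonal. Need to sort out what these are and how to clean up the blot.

These are almost certainly the heavy (50 kDa) and light (25 kDa) chains of the anti-HA antibody. Boiling in reducing buffer stripped them off the beads, and the anti-mouse secondary detects them. The buffer-only lane rules out breakdown products, since it never saw any cell material.

The simplest fix is to go back to detergent elution. I'll incubate the washed beads in 50 to 100 µL of buffer with 1% Triton X-100 and protease inhibitors for 10 to 15 minutes on ice, then move the supernatant to a fresh tube. A second pass on the magnet, or another spin, is worthwhile because even a few stray beads will bring the bands back. Only then will I add reducing sample buffer and heat. Detergent releases the lysosomal contents and membrane proteins while leaving the antibody behind. Much of the HA-tagged bait will stay bound too, so LAMP1 or LAMP2 is the better measure of recovery.

For the samples I've already boiled, I can rerun them with a secondary that prefers native IgG, such as anti-mouse TrueBlot, making sure they are fully reduced. A light-chain-specific secondary also clears the 50 kDa region, though the 25 kDa band will remain. If either leaves too much background, a rabbit primary with a cross-adsorbed secondary, or my monoclonal conjugated directly to HRP, avoids the problem. Non-reducing elution is another option, since it keeps most of the IgG near 150 kDa, but it may change how my protein runs.

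Many sialyltransferases run close to 50 kDa, so the heavy chain could be hiding the real band and any difference between wild type and mutant. I won't quantify that region on this blot. Next time I'll keep the buffer-only bead lane and add a secondary-only strip carrying one old eluate and one new. The two bands should appear in the old sample and be gone from the new one.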